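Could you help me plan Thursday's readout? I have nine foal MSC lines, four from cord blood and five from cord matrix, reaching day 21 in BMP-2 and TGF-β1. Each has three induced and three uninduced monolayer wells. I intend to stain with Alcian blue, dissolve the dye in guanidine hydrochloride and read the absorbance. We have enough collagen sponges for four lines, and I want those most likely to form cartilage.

Before you dissolve any dye, find out whether it is inside the cells or outside them. A poor cartilage former can match a good one in absorbance through intracellular staining alone, and extraction erases that distinction.

Stain at pH 1, code the wells, and take matched brightfield and phase contrast pictures at 10× and 20×. Sort fields into unstained, intracellular, extracellular and mixed. Credit only blue that spreads between and beyond cell bodies. A dark clump stays unresolved unless matrix shows at its rim.

For each line, subtract the fraction of control fields containing blue matrix from the induced fraction. Shortlist lines with a reproducible excess and take the highest. When replicates cannot separate two lines, prefer cord blood, but do not exclude a cord matrix line that deposits well.

This score is unvalidated and may not rank lines from the same tissue, so consider giving your fourth place to a rejected line. After 28 days, examine the sponges for safranin O staining, collagen II protein, collagen I and mineral.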